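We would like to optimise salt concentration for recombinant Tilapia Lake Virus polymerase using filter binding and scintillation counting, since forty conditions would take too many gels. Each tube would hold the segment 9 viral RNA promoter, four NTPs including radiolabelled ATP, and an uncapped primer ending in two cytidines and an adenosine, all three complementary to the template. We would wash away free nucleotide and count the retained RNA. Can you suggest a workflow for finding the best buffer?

Take the final adenosine off your primer before you count anything. On this promoter, the three-match primer extends weakly with ATP and UTP and gives no detectable product with all four NTPs. The version ending in two cytidines works in both. A counter sees the same reaction as a gel, so your present design risks forty readings with no primed product behind them. The contrast comes from repeated gels with one primer pair and has no numbers attached, so establish your own signal size as follows.

1. Obtain the two-match primer and a little of the three-match one, identical apart from the last base.

2. In your starting buffer, give each primer ATP and UTP alone, the same mix with increasing CTP, and all four NTPs. Keep the labelled ATP constant. CTP is the one to vary because it binds at +1, opposite the second template base. It probably displaces a badly seated three-match primer, but that mechanism is an inference.

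3. Include no-enzyme tubes to measure label sticking to the filter, and no-primer tubes to reveal synthesis that doesn't depend on the primer.

4. Split each pilot reaction between a filter and a single denaturing gel. Counts cannot show product length, and you need to know that your washes retain short RNAs.

5. Compare all extended material in each lane. A short band that vanishes as nucleotides are added may only have grown longer. With the two-match primer, expect some read-through and, in the full mix, two long products that have yet to be identified.

6. Run a time course with that primer and choose a time at which counts are well above background and still rising steadily.

Once counts and gel agree, run all forty conditions with the two-match primer and pick the buffer with the highest background-corrected signal.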